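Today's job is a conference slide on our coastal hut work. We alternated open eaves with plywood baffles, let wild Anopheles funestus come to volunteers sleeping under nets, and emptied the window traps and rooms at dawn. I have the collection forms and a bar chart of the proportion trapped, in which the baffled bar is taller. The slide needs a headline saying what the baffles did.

I cannot headline this as diversion yet. The proportion is trap/(trap + room), so an emptier room lifts it without one extra capture. First I will plot both counts per hut-night and estimate their baffled-to-open ratios with intervals. If trap numbers rise and the total holds, diversion is plausible. If only room numbers move, downward, my headline becomes "Fewer mosquitoes were found in the room," with hindered entry as one possibility. Findings differ between labs and this may not apply on our coast, so the forms must decide.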